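Read hastily, a flat response in cultured rat visceral fat says that angiotensin II does nothing to the lipoprotein lipase gene. But fat from fasted donors fails to respond where fat from fed donors, collected at the same midday hour, does, probably because a signalling protein has become scarce.

Likewise, insulin-producing rat cells kept about a week without serum stay alive, yet can stop dividing in response to glucocorticoids. We don't know why. In both cases, the time before the assay shapes the answer.

Now consider this.

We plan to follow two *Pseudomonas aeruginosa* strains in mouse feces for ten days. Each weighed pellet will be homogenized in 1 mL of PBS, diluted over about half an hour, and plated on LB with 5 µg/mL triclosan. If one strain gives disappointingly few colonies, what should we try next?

These cells also go without before being asked to perform. The buffer is their fast, and triclosan is their assay. Like the rat cells, they could be alive and still score negative, so you might report poor colonization that isn't real.

And thirty minutes in PBS does make some viable *P. aeruginosa* fail on this agar, by an unknown mechanism. The loss depends on strain and apparently on density, so standardizing the wait won't cancel it. Next, plate fresh PBS homogenates on Vogel–Bonner minimal agar without triclosan. Check that counts fall tenfold per dilution and that uninoculated feces give negligible growth. If you must keep triclosan, use cool LB broth throughout, and validate that for feces first.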